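A hatched scabies egg can leave a V-shaped shell on a microscope slide. A reader trained to record only intact eggs, mites and fecal pellets may pass over it, along with legs severed by the scraping blade, and report an infested patient's slide as negative.

A peptide sample can be misjudged as well. Its β-sheets are usually recognised by an X-ray scattering peak at 4.8 Å, but some sheet-containing fibrils give none, possibly because of oblique packing. Infrared spectroscopy still reveals their sheets.

In both cases, a familiar sign is absent while the thing itself persists in another form.

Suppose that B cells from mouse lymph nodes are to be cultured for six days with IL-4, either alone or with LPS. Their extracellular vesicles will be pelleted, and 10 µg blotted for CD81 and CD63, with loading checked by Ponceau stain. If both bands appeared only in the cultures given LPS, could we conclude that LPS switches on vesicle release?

The two antibodies form a short checklist, and the IL-4 lane corresponds to the negative slide or the missing peak. Vesicles poor in both proteins would go unrecorded, so a change in composition could be announced as the onset of secretion. Nothing suggests that fragmentation or packing is responsible, however, and the useful second test is another marker.

Splenic B cells show which to try. After seven days in IL-4 alone, their vesicles reliably display CD9 on blots, though not CD81 or CD63. These become strong with LPS and with LPS plus IL-4, respectively. The pattern is unexplained, and needs checking in six-day lymph node cultures.

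Withhold the conclusion, and blot both groups for all three tetraspanins at 10 µg per non-reducing lane. Include processed cell-free medium and the debris marker calnexin. If IL-4-only pellets show CD9 above the medium control without calnexin, that supports release without LPS, and CD9 should be used to qualify them.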